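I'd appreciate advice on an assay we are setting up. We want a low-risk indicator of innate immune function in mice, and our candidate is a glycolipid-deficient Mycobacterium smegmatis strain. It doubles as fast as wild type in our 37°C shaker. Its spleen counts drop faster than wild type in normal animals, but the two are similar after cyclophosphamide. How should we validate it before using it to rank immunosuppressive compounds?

The natural first move is a cyclophosphamide dose series, but even a clean response could mean that your strain is acting as a thermometer. The drug can take about 1°C off core temperature. Untreated mice climb to nearly 38°C at night, and normal doubling at 37°C does not guarantee growth there.

I would start with wild type, mutant and a complemented strain at 36, 37, 38 and 39°C. Run liquid curves and spot dilutions three times independently, checking the medium with a calibrated probe. Express mutant growth rate as a fraction of wild type, and narrow down any fall in half-degree increments.

Then log core temperatures around the clock in dosed and vehicle animals, starting before treatment. Should that fraction be higher at the dosed animals' temperatures, repeat the rescue with them warmed to control values. If it vanishes, choose another indicator, because this one could rank compounds by how much they chill mice.

The cooling explanation comes from limited, indirect fungal evidence, so let your own measurements decide.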